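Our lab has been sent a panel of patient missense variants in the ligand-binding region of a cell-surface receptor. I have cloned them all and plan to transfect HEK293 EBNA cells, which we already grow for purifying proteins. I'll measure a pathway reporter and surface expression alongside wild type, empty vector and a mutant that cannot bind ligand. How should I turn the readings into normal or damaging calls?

Change the hosts first. Use cells from the affected tissue, plus an unrelated non-production line. HEK293 EBNA can let a faulty receptor pass both your measurements while your binding mutant fails as expected. Better folding is one untested explanation, and there is too little evidence to say how often it happens. If you screen there, retest everything that looks normal.

1. Mark changes at cysteines, glycosylation sites and buried residues as possible folding defects.
2. Add benign controls and, if possible, a mild folding mutant. Accept no normal calls from cells in which that mutant passes.
3. Obtain a clear wild-type response with subsaturating DNA, serum starvation and unstimulated wells.
4. Keep constructs, timing and readout the same everywhere, including surface measurements.
5. Correct for transfection, compute (variant − empty vector)/(wild type − empty vector), and set each host's thresholds from its benign and pathogenic controls.
6. Across the two non-production hosts, two passes mean functionally normal and two failures mean damaging. Otherwise, report host-dependent or indeterminate, and compare glycan maturation and surface-to-total ratios.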